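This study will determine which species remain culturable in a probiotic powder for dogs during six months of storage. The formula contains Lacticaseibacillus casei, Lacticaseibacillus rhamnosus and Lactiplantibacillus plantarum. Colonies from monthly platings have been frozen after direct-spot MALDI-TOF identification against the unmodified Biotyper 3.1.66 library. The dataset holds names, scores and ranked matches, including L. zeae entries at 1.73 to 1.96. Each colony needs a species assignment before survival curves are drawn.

Weak L. zeae entries will be held as suspected L. rhamnosus. Merging them with the closely related L. casei could inflate that species' counts at the expense of L. rhamnosus, which can miss its own entries despite having thirteen reference spectra.

After reviewing ranked matches and respotting with 70% formic acid, we will test these isolates first by L. rhamnosus PCR. The assay must amplify an L. rhamnosus control and exclude L. zeae, L. casei and L. paracasei controls. We will also test L. casei calls, since even a score slightly above 2.0 can conceal L. rhamnosus.

Positives will be reassigned once an independent assay agrees. Negatives with amplifiable DNA will proceed to L. casei and L. paracasei assays, then genome sequencing if unresolved. Because support for this testing order is limited, we will report original and confirmed names together.

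Before recording the loss of any species, we will run PCR on pooled plate growth and on the powder. A signal from the powder alone will suggest scarce or nonculturable cells.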